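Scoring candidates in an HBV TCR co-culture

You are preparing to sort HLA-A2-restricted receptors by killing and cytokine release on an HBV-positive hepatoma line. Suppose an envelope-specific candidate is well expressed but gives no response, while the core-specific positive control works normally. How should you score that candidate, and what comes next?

Scoring it as inactive could cost you an antiviral receptor. An S172 TCR can overlook HepG2.2.15 yet kill infected HLA-A2 HepaRG, and a core control says nothing about display of an envelope epitope.

Retest on unrelated cells, such as HLA-A2 HeLa with and without the envelope gene S. For future screens, try mixing cell backgrounds and antigen levels from the beginning, with one high-antigen line. If the candidate responds only when antigen is present, retain it and send it for confirmation on infected liver-derived cells.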